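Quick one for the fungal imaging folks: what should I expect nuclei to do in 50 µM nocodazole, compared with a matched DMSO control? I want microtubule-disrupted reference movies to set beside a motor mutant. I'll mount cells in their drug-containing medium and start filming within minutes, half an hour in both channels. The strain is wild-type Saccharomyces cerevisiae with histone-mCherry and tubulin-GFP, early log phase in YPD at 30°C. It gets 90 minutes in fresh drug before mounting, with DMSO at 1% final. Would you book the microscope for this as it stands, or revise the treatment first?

Fifty micromolar nocodazole is about 15 µg/mL, a usual working concentration for budding yeast in YPD with 1% DMSO. Ninety minutes at 30°C is roughly one cell cycle, long enough for microtubules to collapse and for most cells to reach the spindle checkpoint. Filming ends at about two hours, when widespread escape from arrest is unlikely in a wild-type strain.

Expect mostly large-budded cells with one undivided histone mass, often sitting away from the neck. Nuclei should jiggle or drift, but lose directed migration, microtubule-driven oscillations and anaphase separation. Tubulin-GFP should be largely diffuse, perhaps with a dot at the collapsed spindle poles. The DMSO cells should keep cycling, bringing nuclei to the neck and dividing them between mother and bud.

The treatment could lapse if conditions on the slide differed from those in the flask, since microtubules regrow quickly after washout. Mounting in the same drug-containing medium and starting within minutes deals with that, and fresh drug removes the worry of a deteriorated working solution. Individual cells may retain some microtubules, but the tubulin channel shows this in the very cells being tracked, so a separate pilot would add little. YPD does raise the green background, though the control movies will show what intact microtubules look like against it.

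The cells also won't all be at the same stage. An asynchronous culture reaches the arrest at different times, and the control will span the whole cycle. Bud size and nuclear shape are already in the movies, so you can compare budded, pre-anaphase cells across conditions without synchronizing anything. The motor mutant may well look different from the drug-treated cells, because it retains microtubules and other sources of force, and that difference is part of what makes the reference useful. Book the microscope with the treatment as it stands.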